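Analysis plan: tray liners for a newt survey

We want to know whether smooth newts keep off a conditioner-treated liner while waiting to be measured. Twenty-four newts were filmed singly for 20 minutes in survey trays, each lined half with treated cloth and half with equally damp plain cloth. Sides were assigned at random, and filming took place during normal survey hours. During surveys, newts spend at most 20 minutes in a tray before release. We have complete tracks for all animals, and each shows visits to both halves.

We will analyse the 20-minute tracks as recorded. A session this brief would be a problem if it had to stand for a day of exposure, as on sprayed farmland. Amphibians may sit still or explore at first, and show avoidance only later through their choice of resting place. Here the newts leave the tray within 20 minutes, so the recording covers the whole period of interest and no longer test is needed.

Positions in a narrow strip along the seam will be discarded. For each newt, occupancy will be calculated as 100 × treated time / (treated time + plain time). The 24 values will be compared with 50% by a two-sided Wilcoxon signed-rank test, with the animal as the unit of replication. Only one product is being tested, so no adjustment across products is required.

We will report the individual values, their median and its confidence interval. A narrow interval around 50% will be read as evidence against strong avoidance during the wait for measurement. We will make no claim about the liner in long-term housing.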